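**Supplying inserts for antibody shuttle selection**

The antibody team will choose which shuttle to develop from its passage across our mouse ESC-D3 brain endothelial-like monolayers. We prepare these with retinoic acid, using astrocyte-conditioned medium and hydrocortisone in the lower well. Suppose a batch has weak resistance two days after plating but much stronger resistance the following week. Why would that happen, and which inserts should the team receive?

This rise is normal, and its cause is unresolved. Gradual junction maturation is one untested idea.

1. Coat with collagen IV/fibronectin, because laminin-511 gives about half as much resistance.
2. Keep feeding low-reading batches daily, because day-3 resistance is less than half the eventual value.
3. Avoid the 48-hour handover used for human cells, because leakage through an incomplete barrier could pass for shuttle transport.
4. Wait for the plateau, roughly 400 Ω·cm² around day 7, because tightening has then finished. Release inserts holding at least 300 Ω·cm² for use within days 5–10.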